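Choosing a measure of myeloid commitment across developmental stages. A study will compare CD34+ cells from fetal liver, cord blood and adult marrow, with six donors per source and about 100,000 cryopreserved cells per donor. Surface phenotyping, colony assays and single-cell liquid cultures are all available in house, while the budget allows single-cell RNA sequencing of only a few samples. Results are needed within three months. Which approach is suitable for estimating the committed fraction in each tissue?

Use single-cell liquid cultures with index sorting as the main measure. Commitment means a cell has lost other potentials, which requires a clonal test, and indexing links each outcome to its surface phenotype.

I'd sort about 300 live CD34+ cells per donor, recording CD38, CD90, CD45RA, CD123, CD10 and CD71. That makes roughly 60 plates. Use conditions supporting myeloid, erythroid and megakaryocytic output, such as SCF, FLT3L, TPO, IL-3, IL-6, GM-CSF and EPO, and read clones by flow at 14 to 21 days. Pilot all three tissues first, then include each in every batch.

Report myeloid-only clones per cell plated and per clone grown, because cloning efficiency differs by source, and treat donors as the replicates. This medium misses lymphoid potential, so run a subset on MS-5 stroma to estimate how often apparently myeloid phenotypes also yield B or NK cells.

The other methods have supporting roles:

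- Phenotyping comes with the sort, but identical gates hold different potentials at different ages. CD33 and CD66c, for example, are broadly expressed on second-trimester fetal liver CD34+ cells, so don't count positive cells as committed without testing their output.
- Colony assays are the best fallback if single cells grow poorly, although they read megakaryocytic potential badly and miss lymphoid output.
- Sequencing a few samples could explain a difference, but cannot estimate it reliably across donors.

Allow three weeks for the pilot, six for staggered cultures and three for analysis.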